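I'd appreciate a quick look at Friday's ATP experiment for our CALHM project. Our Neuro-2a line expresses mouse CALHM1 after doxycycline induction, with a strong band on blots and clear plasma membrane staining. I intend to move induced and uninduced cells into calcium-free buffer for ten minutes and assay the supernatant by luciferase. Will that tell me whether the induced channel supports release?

Calcium withdrawal can only open responsive channels already at the cell surface. CALHM6 is largely intracellular, which is probably why it is better measured over hours of immune stimulation in normal medium. Your cells have CALHM1 on their plasma membrane, so proceed as planned.

Incubate induced and uninduced wells for ten minutes with and without calcium. Read ATP against standards in each buffer, and check LDH for damage. Subtract the uninduced cells' response to calcium withdrawal from that of the induced cells to obtain CALHM1-dependent release.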